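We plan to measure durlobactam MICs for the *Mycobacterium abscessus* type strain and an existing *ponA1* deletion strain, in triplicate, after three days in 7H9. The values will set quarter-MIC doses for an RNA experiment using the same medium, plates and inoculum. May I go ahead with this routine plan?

Only one growth format is involved, and strains that look alike in one can differ sharply in another. Indeed, for unknown reasons, PonA1 loss raises this drug's agar MIC more than sixteenfold while scarcely shifting it in broth. Anyone asking whether resistance had been acquired would need agar dilution.

That error requires carrying the result beyond the conditions that produced it, and I will not be doing so. The deletion strain may well be highly resistant on agar, but my RNA will come from cells in this very broth. Their broth MIC is exactly the quantity I need.

I will run the microdilution as planned, with the usual growth and sterility controls, take each strain's median MIC, and divide by four to set its dose.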